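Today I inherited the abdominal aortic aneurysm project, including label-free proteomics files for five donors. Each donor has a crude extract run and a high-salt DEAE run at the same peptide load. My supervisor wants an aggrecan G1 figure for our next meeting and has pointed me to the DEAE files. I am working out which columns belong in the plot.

These intensities come from a mixture of whole aggrecan and pieces cut within the vessel wall. The high-salt fraction collects those carrying glycosaminoglycans, while detached G1 washes out sooner. Since proteoglycans gain only about threefold overall, I expect that loss to leave G1 below its crude level, as with versican. My figure should therefore use the crude runs. I cannot assume a particular fold loss, so I will plot log2(DEAE/crude) in 50-residue bins for each donor. Protein totals could blur a G1 decline and a likely G3 rise into no change.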